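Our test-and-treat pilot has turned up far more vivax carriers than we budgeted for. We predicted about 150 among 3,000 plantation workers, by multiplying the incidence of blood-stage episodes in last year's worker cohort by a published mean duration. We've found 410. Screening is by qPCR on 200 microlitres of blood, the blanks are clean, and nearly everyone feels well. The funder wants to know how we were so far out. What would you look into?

I'd suspect the published duration first. You found 13.7% against a predicted 5%, so carriage lasting 2.7 times longer would explain the whole gap. That is plausible, because qPCR on 200 microlitres detects low-density infections that can persist for months in people who feel well.

1. Check how the duration was measured. Microscopy, small blood volumes and treated patients all give shorter figures. Relapse models fitted to one genetic marker can too, by splitting long infections into short ones. Treat such a figure as a probable lower bound, which would underpredict carriage if your cohort counted each long infection once. Recalculate with an estimate from untreated carriers followed by sensitive PCR, with episodes defined as in your cohort.

2. Check what the cohort counted. Clinical episodes, a less sensitive assay or widely spaced visits would undercount infections, and people positive throughout may have contributed no new episodes. Retesting stored samples would help.

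3. Compare the populations. Split the results by season, work site and time since arrival, and reweight if new recruits or one site dominate.

The quickest check is to count how many of your 410 exceed the detection limits of the earlier methods. If it's near 150, sensitivity probably explains the gap. Re-extract about 30 weak positives alongside some negatives to reassure the funder, expecting some near the limit not to repeat.

If that holds, tell the funder that the forecast's inputs missed much of the silent reservoir. Rebudget on 12.5 to 15% prevalence, including G6PD testing and radical cure.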